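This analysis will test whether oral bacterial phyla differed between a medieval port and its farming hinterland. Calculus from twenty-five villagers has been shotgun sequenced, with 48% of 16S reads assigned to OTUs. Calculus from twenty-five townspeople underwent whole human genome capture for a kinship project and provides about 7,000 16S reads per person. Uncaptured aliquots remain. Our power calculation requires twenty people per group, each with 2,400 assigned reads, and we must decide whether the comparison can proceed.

The usual approach applies the shotgun assignment rate to both groups, which could overstate the port's usable reads twofold. Capture can lower assignment by about half despite an undiminished 16S proportion, less than 1% human content, and lengthened human fragments. Most townspeople could then miss the threshold, leaving the test underpowered.

We will project each port sample's yield as its 16S count × 0.48 × r, where r is the ratio of captured to shotgun assignment rates, initially 0.5. A typical sample gives 1,680 reads, so the comparison should wait until at least twenty reach about 10,000 16S reads.

Support for that starting ratio is limited. We will sequence several uncaptured port aliquots, treat both versions identically, and update r. Libraries with acceptable duplication will be topped up, and the others will be sequenced from uncaptured stock.

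Eligibility and rarefaction will follow observed assigned counts. We expect paired phylum profiles to be similar at equal depth, and will confirm this before testing, because capture coincides with settlement. Diversity, function, and lower ranks will require separate validation.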